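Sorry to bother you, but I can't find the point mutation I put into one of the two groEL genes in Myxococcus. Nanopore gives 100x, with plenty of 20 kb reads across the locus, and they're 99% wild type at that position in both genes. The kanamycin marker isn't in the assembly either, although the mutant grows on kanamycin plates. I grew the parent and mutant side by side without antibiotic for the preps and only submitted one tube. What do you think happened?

I think the parent was sequenced instead of the mutant. That would explain both the wild-type groEL and the missing marker, and the 1% of other bases is ordinary read error.

1. Search the raw reads for the kanamycin gene, since assemblies can omit things. Essentially no hits at 100x means that culture lacked it.
2. Run a marker PCR on the leftover submitted DNA, the other prep, and fresh mutant colonies from a kanamycin plate, with the parent as a control. Sanger sequence the site too, using primers specific to that groEL copy.
3. Streak the parent on the same batch of plates to check the selection.

If the other prep has the marker and mutation, it was a swap, and you can submit that tube. If only the colonies are positive, either the wrong culture was inoculated or an integrated plasmid looped out without selection, although near-complete loss in one culture would be surprising. Regrow a verified colony with kanamycin.

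If the resistant colonies also lack the marker, suspect spontaneous resistance or bad plates, and screen other transformants or repeat the electroporation. Confirm the mutation itself before resequencing, because recombination can bring in the marker without it.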